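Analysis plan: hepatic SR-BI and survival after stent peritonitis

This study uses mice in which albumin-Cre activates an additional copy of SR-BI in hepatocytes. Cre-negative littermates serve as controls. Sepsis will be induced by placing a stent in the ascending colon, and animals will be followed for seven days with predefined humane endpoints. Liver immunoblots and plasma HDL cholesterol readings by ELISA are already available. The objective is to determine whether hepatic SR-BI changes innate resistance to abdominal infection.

1. Randomize each genotype, including controls, to steroid replacement or vehicle. Mouse adrenals depend on HDL cholesterol, and hepatic overexpression can drain their stores without adrenal transgene expression. A two-group comparison could therefore mistake a weak corticosterone response for an immune defect. Allow 15 to 20 mice per arm for a large rescue, and more to test a genotype-by-treatment interaction.

2. Before the survival cohort, stain adrenal cryosections with Oil Red O at baseline and 24 hours after surgery, using about five mice per group. Report droplet area as a percentage of cortical area. Sections may be almost blank, so counterstain and include control tissue in every batch.

3. Do not substitute plasma HDL for histology. ELISA and enzymatic estimates may disagree, so run both on the same samples with sex-matched controls.

4. Compare corticosterone between genotypes at 24 hours of sepsis, using about eight mice each. A rise from baseline does not prove adequacy, and partial lipid loss does not prove insufficiency.

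5. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously in 20 mL/kg saline containing 3% dimethyl sulfoxide. Give half doses daily for four more days, with vehicle on the same schedule. Add a glucocorticoid-only arm to learn whether it suffices.

6. Estimate rescue against each genotype's own vehicle arm. Steroids can harm controls, so converging curves do not demonstrate benefit. Improved survival suggests an adrenal contribution, while no improvement points toward other mechanisms. Require agreement with the lipid and hormone data, since steroids also suppress inflammation directly.

Support for this approach is limited to males with early, antibiotic-treated sepsis, and diversion of cholesterol to the liver is inferred. These checks will show whether it applies to this line and model.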